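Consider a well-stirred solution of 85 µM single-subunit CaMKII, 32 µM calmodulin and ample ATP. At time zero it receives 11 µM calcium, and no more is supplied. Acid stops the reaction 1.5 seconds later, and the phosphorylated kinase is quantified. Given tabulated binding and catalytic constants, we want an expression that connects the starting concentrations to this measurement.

Each measured phosphate arises after calmodulin binds a subunit and that subunit pairs with another. The signal therefore accumulates over the history of calmodulin loading.

Let F(n,c) and B(n,c) denote free and kinase-bound calmodulin with n and c ions on its lobes, each from 0 to 2. Every binding step has flux J = kon[reactant][ligand] − koff[product], and each species changes by inflows minus outflows. Counting all complexes in B, conservation gives

free calcium = 11 µM − Σ(n + c)[F(n,c) + B(n,c)].

Path independence requires Kd(calcium, free)/Kd(calcium, bound) = Kd(kinase, before loading)/Kd(kinase, after loading). Product then follows

dP/dt = Σ k(n,c) × [pairs whose substrate subunit is in state (n,c)],

where k is about 1 per second for (2,2) and 0.05 to 0.1 for one full lobe. Integrate everything together to 1.5 seconds.

Conservation caps (2,2) at 2.75 µM, and mismatched lobe speeds likely keep it far lower. Substituting an equilibrium formula for its loading can inflate P a hundredfold or more, whereas letting only (2,2) bind reduces P merely severalfold. These factors are theoretical, so compare both versions with the quenched samples.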